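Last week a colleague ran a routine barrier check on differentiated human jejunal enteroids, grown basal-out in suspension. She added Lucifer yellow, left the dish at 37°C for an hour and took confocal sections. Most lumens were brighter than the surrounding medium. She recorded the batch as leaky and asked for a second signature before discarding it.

Keep the batch, because healthy enteroids can look exactly like this. Their apical surface faces the closed lumen, and an efflux pump there, probably BCRP, can deliver dye that tight junctions then trap. The useful test is whether they hold it.

Preload a fresh sample with 100 µM Lucifer yellow at 37°C until the signal levels off, starting with 30 minutes. Follow about 40 enteroids for 90 minutes in calcium-containing medium with dye present. Calculate R as luminal intensity divided by adjacent bath intensity, and retention as R(t)/R(0), with time zero at the end of loading. Then add EDTA in excess of the divalent cations and image 30 minutes later.

An intact enteroid loads, holds steady and dims sharply with EDTA, as R approaches one. Put the pass cutoff between the untreated and EDTA populations. Lumens that never load are ambiguous.

Evidence for this accumulation is limited, and other labs' results are mixed. Confirm it in this line, and test BCRP's role by loading a parallel sample with its inhibitor Ko143.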